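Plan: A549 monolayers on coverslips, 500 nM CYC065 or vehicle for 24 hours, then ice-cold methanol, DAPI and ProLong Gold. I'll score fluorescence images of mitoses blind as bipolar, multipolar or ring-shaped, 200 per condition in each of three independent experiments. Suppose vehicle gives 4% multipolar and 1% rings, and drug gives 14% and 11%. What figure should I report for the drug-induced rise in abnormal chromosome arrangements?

Report a rise of 20 percentage points, from 5% to 25% of scored mitoses, which is fivefold. Each cell falls into one category, so the abnormal classes add: 4% plus 1% for vehicle and 14% plus 11% for drug. Multipolar figures and rings each contribute 10 points.

Normal prometaphase rosettes and metaphase plates seen face-on can look like rings with DAPI. However, flat A549 cells usually divide with the spindle parallel to the coverslip, and the vehicle count puts this background at no more than about 1%. Such views would have to become roughly ten times commoner to explain the drug result, which would itself suggest disturbed mitosis. Both groups share the same fixation and blind scoring, so the rings stay in the total.

Across 600 mitoses per condition, the totals are 30 and 150 abnormal cells, far beyond counting noise. Calculate the drug-minus-vehicle difference within each experiment, and report the mean with its standard deviation across the three experiments, showing the two classes alongside.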